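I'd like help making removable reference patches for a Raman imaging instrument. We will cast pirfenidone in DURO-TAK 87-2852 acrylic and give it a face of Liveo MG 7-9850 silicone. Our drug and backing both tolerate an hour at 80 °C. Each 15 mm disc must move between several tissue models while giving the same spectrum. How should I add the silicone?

Heat damage would be most people's concern, but your materials tolerate the temperature needed. What catches my attention is the repeated lifting of a layered object. Attachment that suffices at rest can fail during handling, leaving you measuring something different. Cell culturists meet this when rinsing lowers the output of weakly attached cells, probably partly by loosening them.

Your vulnerable layer is the silicone. If cured separately and laminated, it can stay on a tissue model, and you might mistake the weaker silicone signal for instrument drift.

Apply it as a liquid and cure it on the acrylic. First get residual solvent below 1%, trying an hour at 80 °C. Mix the parts 1:1, degas, and coat the cooled sheet within 30 minutes. Aim for 15–20 mg/cm², because 10 is borderline. Cure at 80 °C for 20 minutes, check a few discs for transfer on peeling, and record your reference spectrum from the finished patch, keeping contacts brief and rechecking against an unused disc, because pirfenidone passes through the silicone and can be lost to the tissue models.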